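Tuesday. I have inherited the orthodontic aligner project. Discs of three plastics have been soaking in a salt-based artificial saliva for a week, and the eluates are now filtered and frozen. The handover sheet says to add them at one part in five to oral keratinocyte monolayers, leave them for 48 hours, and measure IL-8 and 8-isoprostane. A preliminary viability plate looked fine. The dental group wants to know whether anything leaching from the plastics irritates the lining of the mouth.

The routine approach would be to compare eluates with untreated cells, but that changes two things at once, the leachates and a fifth of the liquid. Salt-only saliva at that level can push keratinocyte IL-8 up by an order of magnitude or more with no loss of viability. All three plastics could look irritating, or a real difference could be buried. The evidence is narrow and concerns 24-hour exposures, so I need my own 48-hour pilot.

My main job is to see what saliva does without a disc. I'll incubate and filter some like the eluates, then run 1, 2.5, 5, 10 and 20% beside plain medium, measuring both markers and viability. Trying supernatants neat, 1:5 and 1:25 will tell me which assay dilution each condition needs.

Before looking, I'll fix an acceptable band from the variability of the medium controls. Then I'll divide blank by medium and take the largest percentage that stays inside the band for every endpoint. I can't assume 5% will pass.

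What if nothing does? Tinkering with calcium or osmolality would be guesswork, as the mechanism isn't established. I could elute fresh discs in medium. If the budget allows, I'd prefer full-thickness tissue with mucin-and-enzyme saliva, where IL-8 seems largely undisturbed. That would need its own 20–100% apical series against buffer, plus air-exposed inserts. Undiluted complete saliva may nearly double tissue 8-isoprostane, and I can't take tissue sensitivity to leachates for granted.

If only a low percentage passes, I may load more discs per millilitre, but I'll have the eluate analysed rather than assume it scales.

In the real experiment, every eluate dose gets the same total saliva and is divided by its matching blank. The dental group will get those ratios, the absolute concentrations and the vehicle effect. Before calling any plastic non-irritating, I want a clear response to IL-1β in that vehicle and agreement across donors.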